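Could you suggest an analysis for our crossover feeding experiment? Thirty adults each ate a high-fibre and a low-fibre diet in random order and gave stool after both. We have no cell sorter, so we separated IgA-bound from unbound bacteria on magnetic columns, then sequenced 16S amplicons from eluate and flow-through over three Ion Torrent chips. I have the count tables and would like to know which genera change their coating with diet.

Start with the untouched read totals. For every stool, save rel_depth = log2(eluate reads / flow-through reads), and plot it by diet and chip. Coating scores can track this ratio even once both libraries are rarefied to one size. Having volunteers serve as their own controls does not cancel it, because each visit produces a new pair of libraries.

Next, rarefy, remove genera missing from at least 75% of samples on any chip, and compute the IgA Index, −(log pos − log neg) / (log pos + log neg). Here pos and neg are the eluate and flow-through proportions plus a pseudocount.

The size and direction of the depth effect are unsettled, so test rel_depth and chip by PERMANOVA on Euclidean distances, with permutations that respect the repeated visits. Then fit each genus:

index ~ diet + rel_depth + chip + period + (1 | volunteer)

Control the false discovery rate and bootstrap whole volunteers. Present diet effects with and without rel_depth, since fibre might truly alter column yield. Should the diets scarcely overlap in rel_depth, resequence to matched depths or call the comparison confounded.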